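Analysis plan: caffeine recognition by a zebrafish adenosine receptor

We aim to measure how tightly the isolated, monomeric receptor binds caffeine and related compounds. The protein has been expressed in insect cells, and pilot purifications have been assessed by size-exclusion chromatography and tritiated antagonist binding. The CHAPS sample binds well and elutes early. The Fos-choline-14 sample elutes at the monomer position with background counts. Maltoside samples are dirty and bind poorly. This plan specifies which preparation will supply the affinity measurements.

The two informative pilots fail in opposite ways, with one retaining function and the other achieving dispersion. We will therefore combine their detergents, keeping Fos-choline-14 at least equal to CHAPS by weight.

Extraction will use 0.25% Fos-choline-14 with 0.1% CHAPS (w/v). Affinity and sizing buffers will contain 0.1% of each. All will include 1 µM ligand and cholesteryl hemisuccinate at a tenth of the detergent weight.

We will not shift toward CHAPS as purification proceeds. Although it gave the better binding, a four- to fivefold excess is expected to return the receptor to oligomers. Its critical micelle concentration, about 0.5%, need not be reached when Fos-choline-14 is already forming micelles.

The deciding readout will be saturation binding in the monomer fraction, with particle size confirmed by negative staining. Binding in the unfractionated sample would reward active oligomers. If monomer binding is poor, we will vary CHAPS at fixed Fos-choline-14 and adopt the lowest level that preserves it.

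These concentrations come from melatonin receptor MT1 alone, so caffeine competition assays will begin only after both checks pass.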